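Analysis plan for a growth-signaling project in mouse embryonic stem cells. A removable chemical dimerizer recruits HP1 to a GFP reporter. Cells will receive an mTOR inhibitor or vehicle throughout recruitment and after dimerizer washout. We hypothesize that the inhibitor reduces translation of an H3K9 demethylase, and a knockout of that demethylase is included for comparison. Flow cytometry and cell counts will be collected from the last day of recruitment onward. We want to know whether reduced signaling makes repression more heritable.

**Eligibility for comparison.** The main decision will be made before washout and before any sorting is scheduled. We will define GFP-off by the 99th percentile of nonfluorescent parental cells and inspect each arm's full distribution against silenced vehicle-treated cells and unrecruited cells. A signaling pathway has many targets, so inhibition may weaken reporter silencing even while lowering an anti-silencing enzyme. There is limited precedent for this in fission yeast, and these safeguards have not been validated in stem cells.

**Arms that start alike.** We will calculate R = off fraction at the endpoint / off fraction at washout. R will be shown against days and cumulative doublings, since mTOR inhibition slows proliferation and could prolong silencing for that reason alone.

**Arms that start differently.** The reported outcome will be a change in initial silencing, with heritability undetermined. We will not use R as a correction. Cells inside the same gate can carry different amounts of repressive chromatin, and R is unreliable when few start there. A low endpoint will not be called memory loss, and remaining dark cells will not be sequenced under a memory label.

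**Optional subset analysis.** If a shifted arm contains a discrete off population, we may isolate it before washout, measure reporter H3K9 methylation by ChIP, and track it with the dimerizer retained or removed. Findings will be limited to the isolated cells.

**Independent test of enzyme function.** We will assay expression and H3K9 methylation at an endogenous target of the demethylase. Increased repression there will count as support for reduced function, but will say nothing decisive about inheritance.

**Pathway dependence.** At that target, the inhibitor should have little further effect in the knockout, and restoring the enzyme should oppose the inhibitor. Enzyme abundance will be measured by immunoblot, because transcript measurements can miss translational control.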